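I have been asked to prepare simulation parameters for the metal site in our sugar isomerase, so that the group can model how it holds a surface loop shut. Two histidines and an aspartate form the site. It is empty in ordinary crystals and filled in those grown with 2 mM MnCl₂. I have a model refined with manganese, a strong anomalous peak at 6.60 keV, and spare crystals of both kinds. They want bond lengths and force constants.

Every parameter depends on the element, so what do I really know about it? I know that filling the site takes MnCl₂. But zinc generally binds these ligands more tightly, and it can come from reagents, labware or the protein. My peak cannot exclude it. Even a half-zinc site would give a roughly threefold jump across the Mn edge, and refinement can hide a mixture. I could end up fitting bond lengths averaged over two metals. Above all, I need this site measured across the zinc edge.

First I will record emission spectra at about 12 keV from crystals grown with and without the salt. These list the candidates without locating them. I will scan each candidate's edge, including zinc regardless. Then I will collect low-dose anomalous data on one crystal at 6.50, 6.60, 9.60 and 9.70 keV, adding 7.07 and 7.17 keV if iron appears.

Next I will calculate anomalous difference maps with common phases and resolution. Heights in σ depend on noise, so I will normalize to well-ordered sulfurs: A = f″(S) × site peak / mean sulfur peak. Here f″(S) is 0.8 near the Mn edge and 0.4 near the Zn edge.

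Each metal's f″ rises by about 3.4 electrons at its own edge, which gives me the occupancies:

q(Mn) ≈ [A(6.60) − A(6.50)] / 3.4

q(Zn) ≈ [A(9.70) − A(9.60)] / 3.4

These will be rough, because sulfur peaks are weak and B-factors differ. As a check, I will grow the same crystal form with 10 µM ZnCl₂ and 1 mM MnCl₂ and see whether zinc's relative signal rises.

If only manganese jumps in adequate data, I can build the parameters. If both jump, I will report a mixed site whose distances are unsafe targets. Until then the assignment is provisional, and neither outcome tells us which metal binds in cells.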